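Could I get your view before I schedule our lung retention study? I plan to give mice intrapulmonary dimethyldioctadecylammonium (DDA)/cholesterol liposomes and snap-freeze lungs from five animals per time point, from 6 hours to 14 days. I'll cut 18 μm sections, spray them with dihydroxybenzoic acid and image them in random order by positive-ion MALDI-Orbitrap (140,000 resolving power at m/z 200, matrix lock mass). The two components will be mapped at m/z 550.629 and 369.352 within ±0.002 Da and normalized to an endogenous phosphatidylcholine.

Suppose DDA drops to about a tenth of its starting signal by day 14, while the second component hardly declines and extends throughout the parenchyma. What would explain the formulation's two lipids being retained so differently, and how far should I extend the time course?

Let's start with what makes each ion. DDA is permanently charged and appears intact at 550.629. With dihydroxybenzoic acid and the laser, cholesterol is protonated and loses water, giving C27H45+ at 369.352. But the same happens to the lung's own cholesterol, and cholesteryl esters fragment to that ion too. The formula is identical, so neither resolving power nor lock mass can separate them.

How large is that background? Lung contains a few milligrams of cholesterol per gram, so we have roughly half a milligram per mouse, against perhaps tens of micrograms in a typical dose. Native cholesterol probably dominates from the outset. Dividing it by a native phosphatidylcholine gives us just what you describe, a steady signal throughout the parenchyma.

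Could DDA have a similar problem? Our resolving power there is roughly 85,000, which readily separates ordinary lung lipids and matrix clusters. The same cation occurs in some fabric softeners and can contaminate handled surfaces, but that wouldn't produce an orderly tenfold decline in randomized sections. It could add a floor, which undosed lung would reveal. Thaw-mounting and spray solvent can also move lipids, but local smearing wouldn't explain two weeks of constant signal.

So we have no evidence that the two lipids are retained differently. The cholesterol map mostly shows the lung itself, and the administered cholesterol's fate is unknown. We shouldn't extend the study to wait for that signal to fall, because it won't. We should keep 14 days, add undosed lungs, and formulate with cholesterol-d7, imaged near 376.395, remembering that it can exchange into membranes and so doesn't track intact liposomes. DDA's decline plausibly reflects clearance, with a half-life of roughly four days if loss is exponential and response linear. We would add day 28 only if you need its tail.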